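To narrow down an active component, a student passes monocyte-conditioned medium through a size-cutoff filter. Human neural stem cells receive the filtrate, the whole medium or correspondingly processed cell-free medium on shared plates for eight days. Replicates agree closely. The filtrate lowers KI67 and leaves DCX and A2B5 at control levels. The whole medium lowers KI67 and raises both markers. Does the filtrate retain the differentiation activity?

A marker rises only when an active stimulus meets cells able to respond. A flat marker therefore implies either insufficient stimulus or an unresponsive culture. The latter is a concern in Neurobasal/B27, which can conceal differentiation despite reduced proliferation, or after long passaging, which can abolish the glial response.

Here, whole medium raised both markers on the same plates, so the culture is responsive and no change of base or cells is needed. Compare the filtrate with its control as usual, give confidence intervals, and report no detectable early differentiation activity at this dose.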